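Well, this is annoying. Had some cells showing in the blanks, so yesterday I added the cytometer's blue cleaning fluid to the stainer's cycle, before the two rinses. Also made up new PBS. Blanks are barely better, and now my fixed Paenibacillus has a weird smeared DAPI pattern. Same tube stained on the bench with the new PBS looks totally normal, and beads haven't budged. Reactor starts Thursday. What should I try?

Take the blue cleaner out for now and, if it's FlowClean, bring it back at 1%. Neat or even at 10%, it can distort DAPI patterns, probably through residue surviving the two rinses, and neat it removes cells little better than water. Your bench stain largely clears the PBS and fixed stock, and the steady beads point away from the cytometer.

1. Restore the old program, put the cleaner line in filtered water, and flush the whole path for ten or so cycles.
2. Run the same Paenibacillus through the stainer beside a bench-stained aliquot. If the pattern recovers, you have your answer. For confirmation, see whether a little neat cleaner smears a bench sample. Then try 5 mL FlowClean in 495 mL ultrapure water before the two rinses, and recheck the pattern.
3. If the smear persists, re-prime with fresh DAPI, check for bubbles or altered timing, and replace any tubing that could be holding residue.
4. Tackle the blanks separately by running three in a row after a sample. Falling counts mean carryover. A few percent in the first blank is normal even with this wash, so try extra rinses if you need less. Steady counts suggest contaminated liquids or tubing, so test each liquid in a bench-stained blank and replace any dirty ones.
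5. If the tubing is the source, soak it once in about 0.5% hypochlorite for ten minutes, provided the manual allows it and the blue cleaner is flushed out. Rinse until a chlorine strip reads negative, then recheck your cells.

If it isn't right by Wednesday, start the reactor anyway, fix the samples and stain them on the bench.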